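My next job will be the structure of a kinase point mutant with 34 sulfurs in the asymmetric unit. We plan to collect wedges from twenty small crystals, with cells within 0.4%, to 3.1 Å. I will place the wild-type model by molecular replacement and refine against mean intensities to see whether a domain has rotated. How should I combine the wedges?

I might worry about mixing different crystal forms, but the cells match closely. Many little crystals, modest resolution and dozens of sulfurs do remind me of native SAD, in which the merging program can determine whether any sites turn up. Imperfect scaling probably obscures the 1% differences between Friedel mates there.

For that to hurt me, my answer would have to depend on those differences. It doesn't, because my phases come from the model and I will average the mates. A domain rotation changes the mean intensities by far more than a percent.

Ordinary processing will do. I will index the wedges consistently, scale and merge them in AIMLESS, and remove clear outliers on the usual statistics. I will set the resolution limit from CC1/2, confirm completeness, and go on to molecular replacement and refinement.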